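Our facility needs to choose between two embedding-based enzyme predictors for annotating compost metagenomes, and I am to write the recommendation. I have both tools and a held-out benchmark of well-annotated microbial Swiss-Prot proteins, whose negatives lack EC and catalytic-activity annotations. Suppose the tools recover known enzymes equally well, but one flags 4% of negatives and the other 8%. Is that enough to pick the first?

The choice turns on whether those extra calls are mistakes, and these labels can't settle that. Only about 60% of such negatives have backing for a noncatalytic role. Roughly 5% have explicit catalytic annotations when rechecked, about 10% have suggestive ones, and the rest are uncertain.

An embedding classifier scores the explicitly catalytic group highest on average and the supported nonenzymes lowest. Probably it is recognising real enzymes, although inactive relatives could fool both the annotations and the embeddings, since both follow homology. I therefore need to see where each tool's calls land.

First, I'll fetch current names, families, EC numbers, reactions, catalytic Gene Ontology terms and caution statements for all negatives, keeping both prediction files closed.

Second, I'll fix an ordered set of rules, with screens for inhibitors, pseudoenzymes and noncatalytic subunits so that enzyme-like names don't mislead me.

Third, I'll assign grades. An explicit catalytic annotation makes an entry an enzyme. A name, family or tentative annotation strongly implying catalysis makes it a likely enzyme. A supported noncatalytic role with no sign of catalysis makes it a nonenzyme. Anything inadequate or contradictory stays uncertain.

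Fourth, I'll open the predictions and record the size of each grade and its mean probability under each tool.

Fifth, I'll calculate each tool's flagged fraction over all negatives, then over those remaining once enzymes and likely enzymes are set aside. If either falls materially, that tool's rate depends on doubtful labels. The reduced figure is no corrected error rate. Nor can I take a shortcut by subtracting the typical 15%, which exceeds everything either tool flags.

I won't recommend a tool on 4% against 8% alone. I'll describe those as positive calls among proteins lacking enzyme annotation and write the recommendation once I have compared the tools grade by grade.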